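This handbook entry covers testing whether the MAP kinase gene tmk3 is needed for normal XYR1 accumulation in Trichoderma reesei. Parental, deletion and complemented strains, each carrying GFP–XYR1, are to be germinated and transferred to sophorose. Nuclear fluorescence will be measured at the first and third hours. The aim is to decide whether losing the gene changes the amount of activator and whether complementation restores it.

1. Collect protein from every strain whenever you image it, for an anti-GFP blot. Equally bright strains need not contain equal intact XYR1. During this induction window, non-denaturing extracts show a shrinking full-length band and growing GFP-sized bands, alongside nuclei reported as bright.
2. Lyse half of each collection immediately in hot SDS and extract half as usual. Fragments appear despite protease inhibitors, and extraction may be responsible, so an ordinary blot alone could mislead too.
3. Run the paired samples together at 20 µg total protein per lane, resolving the fusion from 27 kDa GFP. Check all three strains, since the parent's pattern need not hold in the mutant.
4. Include untagged and stable-fusion controls to reveal background and general degradation. Mark free GFP with 0.35 µg total protein from a strong constitutive GFP-only strain.
5. Decide from the SDS lanes. Where all are largely full length, compare strains by nuclear intensity. Where fragments remain strong, label the images GFP signal and score deletion and rescue by whole-cell full-length XYR1.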